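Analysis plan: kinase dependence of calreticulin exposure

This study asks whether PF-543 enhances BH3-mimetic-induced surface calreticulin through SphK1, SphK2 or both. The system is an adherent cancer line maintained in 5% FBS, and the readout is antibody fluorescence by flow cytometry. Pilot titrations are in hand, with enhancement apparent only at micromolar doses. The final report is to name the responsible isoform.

Naming SphK2 from the pilot could wrongly discount SphK1. Serum delivers sphingosine-1-phosphate (S1P), so cells may still receive the product of an enzyme that is completely inhibited. Demonstrating target engagement would not resolve this.

**Conditions.** After 24 hours in complete medium, cells will be rinsed and moved to 5% delipidated FBS or lot-matched ordinary FBS. PF-543 will be titrated with and without mimetics for 20–24 hours. Because delipidation may sensitize cells, the stimulus will be set below maximum separately in each medium, starting near 0.25 µM ABT-263 plus 0.125 µM AZD-5991 in the delipidated arm.

**Primary endpoint.** We will calculate (mimetics plus 100 nM PF-543)/(mimetics alone) from fluorescence in delipidated serum. The 5 µM dose will count as nonselective.

**Interpretation.** A ratio reproducibly above one will support SphK1 inhibition as sufficient in that medium. A persistent micromolar requirement, with SphK1 inhibition confirmed, will favor SphK2 or another target.

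**Verification.** Evidence for masking is thin, and delipidation also alters other lipids and possibly free drug levels. We will therefore add back albumin-bound S1P at the level measured in ordinary medium and confirm the isoform genetically in delipidated serum.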